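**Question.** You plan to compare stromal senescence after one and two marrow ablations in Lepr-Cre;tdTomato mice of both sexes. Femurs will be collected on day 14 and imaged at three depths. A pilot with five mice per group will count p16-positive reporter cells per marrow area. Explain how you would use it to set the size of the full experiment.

**Model answer.** A power calculation is useful only if the pilot measures the intended quantity, and this one infers what cells are from a tag that records what they were. Tags that survive their carriers make those carriers seem to persist. In PET tracking, metal released by dead cells keeps circulating, so the injected cells appear to remain in blood longer than they do.

Here the reporter survives differentiation into adipocytes, which a second injury encourages. The pooled difference would overstate the stromal effect, and could suggest far too few mice to test it. Its variance would also partly reflect differences in fat.

Since p16 in this lineage is predominantly adipocytic after repeated injury, I would split the pilot counts before calculating anything. I would co-stain for perilipin and LepR, assign nuclei in z-stacks, and count all cells and positive cells in each type. Sorted-cell qPCR cannot provide this split, as it samples a mixed fraction depleted of adipocytes. I would examine the sexes separately, since females can accumulate more fat. With the mouse as the unit, I would then power for the smallest worthwhile rise in the positive fraction of perilipin-negative, LepR-positive stroma.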